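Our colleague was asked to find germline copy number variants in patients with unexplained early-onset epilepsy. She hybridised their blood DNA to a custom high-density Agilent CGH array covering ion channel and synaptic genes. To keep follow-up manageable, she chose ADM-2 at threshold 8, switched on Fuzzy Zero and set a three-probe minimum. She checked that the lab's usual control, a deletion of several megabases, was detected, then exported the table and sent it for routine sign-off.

The analysis should be rerun, because these settings select for length. An interval scores approximately |mean log2 ratio| × √(number of probes) / noise. Real variants covering a few probes often score just over 6, whereas a slight baseline shift over dozens can exceed 8. Expect the higher threshold to sacrifice about half the true calls for little improvement in precision. Fuzzy Zero and the three-probe minimum also remove real variants, and a megabase control cannot reveal any of these losses.

Begin with array quality. The derivative log ratio spread should ideally be no more than 0.2, and arrays reaching 0.3 need repeating. Call again at threshold 6 with centralization and GC correction, without Fuzzy Zero. Admit every interval with at least two probes and a mean beyond ±0.3.

Then make the change that matters most. Retain an interval only if a third or more of its probes reach +0.5 for a gain or −0.8 for a loss, with two required when there are three. These values sit close to the single-copy expectations of +0.58 and −1, so most real calls pass and shallow artifacts usually fail. Neither amplitude filter is suitable for mosaic or tumour material.

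Next, she and a second reader should go through every profile, including targets with no call, rating candidates likely, possible or unlikely against neighbouring probes and background noise. Anything reportable needs qPCR or another independent test, however good it looks, particularly near a centromere. Some samples should be run twice, since one run may miss a fifth to a half of calls.

The cutoffs are approximate and lack independent validation. Before locking them, she should tally the confirmed and refuted calls each setting keeps, include small known variants, and ease the probe cutoffs if real variants show compressed ratios.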